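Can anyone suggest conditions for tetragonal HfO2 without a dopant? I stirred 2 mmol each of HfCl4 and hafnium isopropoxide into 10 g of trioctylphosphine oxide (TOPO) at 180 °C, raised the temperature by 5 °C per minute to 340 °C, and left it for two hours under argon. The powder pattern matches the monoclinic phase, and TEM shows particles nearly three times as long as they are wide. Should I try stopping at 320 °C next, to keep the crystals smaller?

Elongated monoclinic crystals like yours arise when the precursors are in the flask while it heats up. They probably nucleate between 200 and 340 °C, where one axis grows preferentially, although that mechanism has not been shown directly. Stopping at 320 °C would leave you inside the same window.

Keep your quantities, but withhold both hafnium compounds until the degassed TOPO has reached 340 °C. Combine them dry in a glovebox, in a sealed glass vessel that fits your flask. With the stirring fast and argon flowing outward, tip in the whole lot. Expect a quick release of flammable, corrosive vapor, so shield the flask and vent into the hood. Your two-hour hold is a sensible first try, and you can wash with acetone after cooling to around 80 °C.

For smaller crystals, go hotter. Adding at 390 °C still gives tetragonal dots and trims their size slightly.

Rerun the diffraction and measure a few hundred particles under a gentle beam. The aspect ratio should be close to 1.3. If it is 2 or more, check how hot the liquid really was during addition.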